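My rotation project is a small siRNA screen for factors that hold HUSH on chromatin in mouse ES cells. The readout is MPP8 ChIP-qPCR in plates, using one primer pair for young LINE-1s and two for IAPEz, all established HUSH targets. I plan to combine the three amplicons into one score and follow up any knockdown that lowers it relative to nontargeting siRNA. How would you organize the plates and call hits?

I would give every knockdown, including the nontargeting control, a TASOR well next to its MPP8 well. Use cells with endogenously tagged TASOR if available. Your current score could discard the best hits: MPP8 binds TRIM28-occupied LTRs without HUSH, so removing the complex can lower the LINE-1 signal while raising both IAPEz signals. Choosing established targets gives no protection, since both complexes can sit on them.

Before screening, run TRIM28 ChIP on each amplicon and label it as bound or unbound. Add a control amplicon that carries MPP8 and TRIM28 but lacks TASOR.

Convert the readings to percent input, then compute log2(knockdown/nontargeting) separately for each protein and amplicon. Call hits on reproducible TASOR decreases. When MPP8 goes up at IAPEz in one of those hits, record extra HUSH-independent binding, particularly if your control amplicon also gains MPP8.

For each hit, check subunit levels by immunoblot and assembly by co-immunoprecipitation before calling it a targeting factor. Any plate run without TASOR leaves HUSH status at the TRIM28-bound amplicons undecided.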